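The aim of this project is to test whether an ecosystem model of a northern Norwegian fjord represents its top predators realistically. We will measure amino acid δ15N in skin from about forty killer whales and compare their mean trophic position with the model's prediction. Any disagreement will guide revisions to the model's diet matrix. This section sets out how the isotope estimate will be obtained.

We will calculate trophic position from proline and phenylalanine as 1 + (Pro − Phe − 3.1)/4.5, because the conventional glutamic acid equation runs about two levels low in these whales' skin. Since laboratories' findings differ and the proline formula can misrank species or, in teeth, diet groups, we will first check it against two groups of known diet. Comparisons will stay within this population and tissue. For dietary differences it misses, we will try clustering multi-amino-acid profiles, similarly checked, as threonine is undependable. Estimates will inform the model only if both level and order match.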